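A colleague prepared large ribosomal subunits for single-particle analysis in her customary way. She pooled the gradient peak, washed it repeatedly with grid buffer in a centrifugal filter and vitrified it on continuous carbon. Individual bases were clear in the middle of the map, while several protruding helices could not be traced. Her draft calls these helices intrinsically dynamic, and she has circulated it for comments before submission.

The claim about dynamics needs a control. Her washes removed sucrose, which seems sensible for contrast but can cause separated subunits to stick together and lose order at their edges. Clear bases in the middle do not exclude such damage, and neither does the support film.

She should repeat the work with about 12% sucrose during ultrafiltration and 1.2% at freezing. A single sixfold dilution replaces the washes, with each solute in the diluent set to (6 × target − pool)/5. Fractions at 20% sucrose thus call for 10.4%, and KCl should end up at 90–100 mM. She can then concentrate to 2 µM and dilute tenfold into sucrose-free grid buffer just before use.

She should also ask whether the untraceable helices occupy one face, as interface contact would suggest. Both maps should be calculated with identical particle counts and filtered to roughly 6 Å. Any recovery would argue for an artefact, though some true mobility will persist.

Support for this recipe is narrow and its mechanism unresolved, so adjacent concentrations deserve a check for aggregation and contrast.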